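In large cages with reflective aluminium floors, laboratory Anopheles gambiae offered an unlit egg dish overnight often leave eggs on the floor instead of in the dish. The usual habit of putting in a wet dish and leaving the room completely dark can therefore cost you eggs and understate egg production. A workable remedy is to aim a dim light at the dish through the dark hours. Any large-cage mosquito work that depends on collecting or counting eggs is at risk. Be alert when well-fed, mated females leave few eggs in the dish.

The likely explanation is that light on the dish concentrates laying there, and that without it females also lay elsewhere. Alternatively, the metal floor may attract laying whether or not the dish is lit.

1. Check the size of the loss in your own cage by cleaning the floor, running a couple of collection nights with your usual unlit dish, and inspecting the floor each morning. If you find few eggs there, change nothing.
2. Otherwise, direct a dim light at the dish and leave it on throughout the dark hours of collection nights. The faintest light that visibly picks out the dish is a reasonable first guess at brightness. A lit dish works for routine collection, although how much it improves on an otherwise identical unlit one is uncertain.
3. Alternate lit and unlit nights with the dish in the same place and the floor cleaned beforehand, counting eggs in the dish and on the floor to compare the share in the dish.

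Other strains, species, floor materials and cage designs may behave differently, so inspect the floor in any new large-cage setup before treating dish counts as total egg production or blaming poor feeding or mating. If eggs are landing on the floor and the lamp raises the share in the dish, use it on every collection night, in all the cages you intend to compare.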